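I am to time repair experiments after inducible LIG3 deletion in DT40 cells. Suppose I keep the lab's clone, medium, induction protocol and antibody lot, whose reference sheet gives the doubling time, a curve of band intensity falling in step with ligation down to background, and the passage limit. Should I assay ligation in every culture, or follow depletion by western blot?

A blot would have me infer function from presence. That overstates function whenever a signal outlasts the ability to do the job. In DT40, LIG3 activity can collapse by days 2 to 3 while the band lingers, for unknown reasons, so waiting for a blank lane can mean studying dying cells. Labs differ on this, and each system needs checking.

But the error requires band and activity to part company, and the reference curve is exactly that check. It covers my clone, induction and antibody, all the way from working enzyme to none. I'll use the blot, read depletion from the curve, and measure repair before apoptosis rises.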